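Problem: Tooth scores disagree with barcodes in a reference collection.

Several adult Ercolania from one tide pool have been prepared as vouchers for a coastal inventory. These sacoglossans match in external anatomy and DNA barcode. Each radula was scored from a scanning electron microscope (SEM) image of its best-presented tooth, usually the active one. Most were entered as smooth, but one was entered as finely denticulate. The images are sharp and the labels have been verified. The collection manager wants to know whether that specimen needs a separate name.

Possible cause: The scores may reflect which tooth was photographed. In Elysia, a single radula can include both edge types, with denticles on an old descending tooth and none on the active tooth. Adding a few neighbours still leaves most teeth unchecked. The evidence is slight and does not establish how common this is, so test it directly in your Ercolania.

Remedy: Rescore all the vouchers, including those entered as smooth.

1. Position each radula sideways so that the edges of both limbs show. On an overview image, number the teeth each way from the active tooth.
2. Work along every fully formed tooth you can reach, taking SEM close-ups of its entire edge. This is the decisive step. Include ascending, active and all descending teeth, however uniform the first ones seem. Light microscopy is no substitute, because fine denticles may go unresolved.
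3. Assign denticulate, smooth or unscorable to each position, and note damage. Confirm apparent smoothness at another tilt. Count concealed, dirty or broken edges as unscorable.
4. For each voucher, record how many scorable teeth are denticulate in each limb. Clear denticles anywhere show that the animal produces them.
5. Catalogue mixed specimens as "smooth or finely denticulate within one radula", attaching an image and position for each state. Retain "smooth" only where both limbs lack denticles, and note the coverage and resolution achieved.

Interpretation: Look across several adults before blaming wear. That explanation fits when denticles are consistently present before use and absent afterwards. It fails for smooth, fully formed unused teeth. Record an irregular pattern without assigning a cause.

If individuals prove mixed, do not rename a voucher on its cutting edge alone. Weigh the barcodes together with tooth tips and internal and external anatomy, including the reproductive system. Flag earlier smooth entries based on one tooth or light microscopy as unconfirmed.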